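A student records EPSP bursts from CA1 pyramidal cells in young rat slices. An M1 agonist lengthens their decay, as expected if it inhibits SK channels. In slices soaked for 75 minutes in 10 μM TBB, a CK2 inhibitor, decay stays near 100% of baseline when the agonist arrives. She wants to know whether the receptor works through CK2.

CK2 inhibitors can slow EPSP decay by themselves, even with SK channels blocked.

**Why might her result mislead?** Already prolonged EPSPs leave the agonist little room, even while it inhibits SK. Normalizing hides that shift.

**What should she measure?** She should voltage-clamp vehicle and TBB cells, recording tail current (I) at baseline, in agonist, then in 100 nM apamin.

**What would implicate CK2?** TBB should push F = (I_agonist − I_apamin)/(I_baseline − I_apamin) toward 1 relative to vehicle. Labs report mixed results, so she should also check TBB alone on EPSPs.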